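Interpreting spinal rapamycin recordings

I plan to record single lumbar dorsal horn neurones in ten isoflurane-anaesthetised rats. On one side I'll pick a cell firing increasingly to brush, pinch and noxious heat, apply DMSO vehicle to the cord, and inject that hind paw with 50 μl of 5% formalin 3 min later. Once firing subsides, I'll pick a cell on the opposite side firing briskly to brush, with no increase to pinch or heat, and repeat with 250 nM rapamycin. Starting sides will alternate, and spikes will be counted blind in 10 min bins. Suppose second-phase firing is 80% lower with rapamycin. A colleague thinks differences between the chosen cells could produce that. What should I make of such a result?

I first want to know what each cell would do after formalin with no drug present. Hand-picked neurones always vary in depth and excitability, and if both groups met the same criteria, I wouldn't expect that scatter to produce a consistent 80% difference across ten rats.

Here, though, the criteria differ. The vehicle cell increases its firing from brush to pinch and noxious heat, which makes it a wide dynamic range neurone. The rapamycin cell responds to brush with no increase to noxious stimuli, which makes it a low-threshold neurone. Second-phase firing depends on continuing nociceptor input and central sensitisation. Wide dynamic range cells typically show it strongly, whereas low-threshold cells show little or none. I could therefore get a gap of 80% with vehicle on both sides. Alternating sides and counting blind won't help, because cell class always tracks treatment, which also prevents statistical adjustment.

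I also notice that rapamycin always comes second, after an earlier formalin injection and longer anaesthesia. The first injection could alter contralateral responses through spinal sensitisation or descending inhibition. I'd expect that to be smaller than the cell-class effect, and its direction is uncertain, but alternating the starting side doesn't balance it.

So I think your colleague is right. The result would most likely reflect the two types of neurone, and it wouldn't show whether rapamycin does anything. I'd record wide dynamic range cells for both treatments, with comparable depths and baseline responses, and assign treatment only after characterising each cell. Ideally, I'd use one cell and one formalin injection per rat, with matched DMSO and pretreatment time, since simply reversing the order could leave rapamycin acting during the vehicle recording.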